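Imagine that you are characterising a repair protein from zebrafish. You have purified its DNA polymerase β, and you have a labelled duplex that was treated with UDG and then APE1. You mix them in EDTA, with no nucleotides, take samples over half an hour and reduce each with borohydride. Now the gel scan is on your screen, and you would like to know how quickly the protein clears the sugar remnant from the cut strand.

Can we take this time course at face value? Ask whether the enzyme has to do anything else before it removes the deoxyribose phosphate. If we had LigD from Bacillus subtilis, it apparently would. That protein shows release only after the missing nucleotide has been replaced, so a buffer that prevents synthesis also hides its lyase.

But we purified a Pol β. Lyases of that type work beside an open gap, and their chemistry requires no metal. Our buffer is appropriate, and we can read the gel in the ordinary way.

In each lane, measure the slower band that still carries the sugar and the faster band that ends in a 5′ phosphate. Divide the faster band by their sum. Correct with DNA incubated equally long without polymerase, because some sugar falls off unaided. Then plot the corrected fraction against time, and multiply the early, linear slope by the starting concentration of incised substrate. That gives you the initial rate, with no need to repeat the experiment with nucleotides.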